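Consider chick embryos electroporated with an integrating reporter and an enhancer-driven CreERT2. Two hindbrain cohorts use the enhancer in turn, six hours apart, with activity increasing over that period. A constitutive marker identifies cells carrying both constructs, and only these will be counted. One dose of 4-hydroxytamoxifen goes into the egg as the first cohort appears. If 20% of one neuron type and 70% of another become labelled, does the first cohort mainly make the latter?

Patchy electroporation can be dismissed, because only cells carrying the constructs are scored.

The inference, however, treats a dose as a time stamp, although the cells' ability to record it is growing. Under those conditions, leftover inducer can leave a heavier trace in later cells than the full amount left in earlier ones.

Nothing removes the drug from this egg, so the 70% could belong to the second cohort, and the first would be assigned the wrong fate. This remains a suspicion in chick, but early dosing of mouse T-CreERT2 produces a similar excess in late mesoderm, probably through rising Cre levels.

The conclusion must wait until driver strength has been separated from drug timing. Dosing still earlier may simply make labelling sparse. Compare nuclear CreERT2 at both stages, stained together and imaged identically. Then dose stage-matched eggs at successive three-hour delays, score both neuron types within each embryo, and assign to the first cohort the type whose labelling falls away first.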